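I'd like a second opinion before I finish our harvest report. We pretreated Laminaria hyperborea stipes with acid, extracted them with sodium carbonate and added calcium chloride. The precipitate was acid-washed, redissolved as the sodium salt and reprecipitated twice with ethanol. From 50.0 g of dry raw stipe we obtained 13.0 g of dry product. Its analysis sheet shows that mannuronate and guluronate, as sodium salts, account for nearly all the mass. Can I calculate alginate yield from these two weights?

Yes, you can. The yield is 100 × 13.0 ÷ 50.0, or 26.0%.

Weight becomes misleading when calcium chloride is added to a very dilute acid or alkali extract and the resulting solid is simply assumed to be alginate. Those conditions release fucoidan but little alginate, so most of the solid can be something else. Your product went through acid pretreatment, carbonate extraction and reprecipitation, and its analysis already shows that it is almost entirely sodium alginate. Weighing it therefore measures what you want to know.

I would finish the report as follows.

1. Give the result as "26.0% purified sodium alginate, based on dry raw stipe". This tells readers which salt you weighed and that the denominator is the mass before pretreatment.
2. Describe the extraction and purification briefly, and attach the analysis sheet you already have.
3. Compare the figure with other purified sodium alginate yields expressed on the same basis.

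You need no further assay or adjustment for this purpose.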